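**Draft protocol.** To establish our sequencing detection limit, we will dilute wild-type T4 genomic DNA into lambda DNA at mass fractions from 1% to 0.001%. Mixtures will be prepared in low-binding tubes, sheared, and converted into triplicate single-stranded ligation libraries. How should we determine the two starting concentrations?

**Comments.** One measurement must cover two chemical forms here, and selective detectors can undercount unfamiliar forms. Similarly, a short PCR test for broken papillomavirus genomes misses breaks outside its target.

T4's glucosylated hydroxymethylcytosines probably interfere with dye measurement. Each dilution would then contain extra T4, flattering your detection limit.

Qubit appears to read this DNA threefold low, and ligation returns about two to three and a half times the labelled share. I suggest these steps:

1. Remove RNA and free nucleotides from both stocks.
2. Measure both by absorbance and Qubit, expecting a larger disagreement for T4.
3. Keep ligation, since multiple displacement amplification loses T4 severely.
4. Calculate every dilution from the absorbance values.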